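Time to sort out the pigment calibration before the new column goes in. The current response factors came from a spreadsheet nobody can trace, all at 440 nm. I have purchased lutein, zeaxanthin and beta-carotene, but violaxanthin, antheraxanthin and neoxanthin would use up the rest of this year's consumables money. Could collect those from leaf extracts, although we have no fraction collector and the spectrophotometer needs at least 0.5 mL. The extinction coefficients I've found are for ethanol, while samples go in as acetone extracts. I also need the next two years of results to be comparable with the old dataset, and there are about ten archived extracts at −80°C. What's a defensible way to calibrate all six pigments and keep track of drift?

I'd calibrate with your three purchased standards and collect the other three by hand. First, while the old column is still installed, run the archived extracts and purchased standards on it, because you can't recover that comparison later. Save half of each extract for the new column.

Inject a concentrated leaf extract and collect peak centres at the detector outlet, allowing for the tubing delay. Dark-adapted spinach supplies violaxanthin and neoxanthin, while 10 to 20 minutes of bright light raises antheraxanthin. Pool several runs, dry under nitrogen in dim light and redissolve in 0.7 mL ethanol. About 1 µg gives an absorbance near 0.35. Avoid acid, which rearranges these epoxides, and reinject to check for at least 95% purity.

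Measure all six stocks in ethanol at the wavelength specified for each coefficient, recording its source. Check that beta-carotene has fully dissolved. Then dry a known volume and redissolve it in your sample solvent, which removes the ethanol versus acetone problem. Run five or six levels spanning your samples at the usual injection volume, correct for purity, and derive response factors at 440 nm. If antheraxanthin is too scarce, estimate its factor from lutein using their extinction coefficients adjusted to 440 nm, and label it as estimated. Buying that one standard is better if its absolute amount matters.

For continuity, run the archives on the new column within days and compare the paired results for each pigment. Comparison with their original values also includes storage losses, so don't base corrections on that alone. Recalculate old data from peak areas where the method was stable, retaining the originals and documenting any conversion.

To track drift, freeze about 100 single-use aliquots of one light-treated leaf extract under nitrogen at −80°C. Run one per batch and chart areas, retention times and lutein to zeaxanthin resolution. Investigate shifts beyond about 5%, and check against freshly quantified lutein quarterly to distinguish instrument drift from ageing aliquots.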